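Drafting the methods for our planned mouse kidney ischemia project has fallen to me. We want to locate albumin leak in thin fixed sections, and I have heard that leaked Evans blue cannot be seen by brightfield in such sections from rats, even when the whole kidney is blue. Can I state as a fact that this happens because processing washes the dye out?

No, I can only call washout possible. The short light path could also explain it, and the gross and microscopic views differ in several ways at once. The effect itself is known in post-ischemic Sprague Dawley rats, which gives me reason to check our mice.

I'll compare adjacent sections from blue kidneys and their unclamped partners: unstained, albumin-immunostained, and without primary antibody. Dye must match specific staining to earn my trust. My draft will leave the cause open and specify immunostaining as a workable default, without claiming proven superiority.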